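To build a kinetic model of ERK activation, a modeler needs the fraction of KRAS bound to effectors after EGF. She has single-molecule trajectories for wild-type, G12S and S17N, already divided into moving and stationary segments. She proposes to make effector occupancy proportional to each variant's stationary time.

Tracked time divides among free, activator-bound and effector-bound states. State i occupies fraction pᵢ and is trapped for fraction fᵢ of that, giving approximately

T = p(free)f(free) + p(SOS1)f(SOS1) + p(BRAF)f(BRAF).

Her proportionality drops the first two terms. Yet after EGF, f(SOS1) is about twice f(BRAF), so inactive, SOS1-holding S17N can have the largest T. She should estimate each f by tracking starved wild-type and both stimulated partners, constrain p(SOS1) by two-color imaging, and only then solve for p(BRAF). Reports conflict between labs, so she should check the SOS1 term by depletion.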